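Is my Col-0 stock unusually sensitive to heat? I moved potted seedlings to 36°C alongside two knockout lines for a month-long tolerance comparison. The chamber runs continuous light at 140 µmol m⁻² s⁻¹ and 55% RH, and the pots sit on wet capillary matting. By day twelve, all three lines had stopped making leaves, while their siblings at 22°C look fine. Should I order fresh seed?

The 55% RH is what stands out. Potted Arabidopsis needs about 80% or more to grow for weeks above 32°C, and with that, Col-0 should manage vegetative growth at 36°C. Wet matting probably cannot help because the roots move water too slowly for such drying air. Keep your seed and restart with a humidifier or vented domes, logging temperature and humidity at seedling height throughout. The cutoff is not well mapped, so keep some pots at 55% for comparison. So far, you have not established a heat limit for any line.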